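A treatment aimed at one component often carries off others. Precipitating a newly made protein and unfolding it in urea should ease its entry into mitochondria. Yet strongly targeted proteins can enter less well afterwards, probably because they have lost helpers picked up during synthesis.

Likewise, digesting uracil-containing adaptor dimers tidies an ancient DNA library, but also attacks the natural uracils that show the DNA is old. The library still maps normally. In each case the main material remains, so the loss is easily missed.

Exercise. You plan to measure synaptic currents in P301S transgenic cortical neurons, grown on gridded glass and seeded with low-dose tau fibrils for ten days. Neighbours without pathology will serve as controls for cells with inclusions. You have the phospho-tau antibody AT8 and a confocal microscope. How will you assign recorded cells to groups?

Solution. Assignment requires even loosely held markers to survive preparation, since anything removed will look naturally absent. Standard detergent extraction corresponds to the urea or digestion, and soluble phospho-tau to the helpers or uracils. It can hide widespread seed-induced staining, putting affected cells among the controls and diluting any difference.

Simply omitting extraction may not work, because results vary across laboratories. First compare seeded and unseeded cultures permeabilised after fixation in 4% paraformaldehyde. If AT8 discriminates, use this preparation and score three groups: inclusions, early pathology and apparently unaffected. If it is uniformly high, which viral overexpression can cause, score inclusions as present or absent by MC1, pFTAA or extraction. Always compare the neighbours' currents with those of unseeded P301S neurons.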